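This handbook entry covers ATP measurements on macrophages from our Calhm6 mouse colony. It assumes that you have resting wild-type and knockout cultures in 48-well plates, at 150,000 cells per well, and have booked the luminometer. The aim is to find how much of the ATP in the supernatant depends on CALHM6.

1. Keep cells in calcium-containing DMEM. Brief chelation triggers CALHM1 but releases no detectable ATP through even plentiful CALHM6, which probably awaits recruitment from inside the cell.
2. Add 50 µg/ml poly(I:C) and 100 ng/ml LPS for activation, together with 1 mM ARL 67156 to preserve ATP. Baseline wells get inhibitor only.
3. Wait three hours at 37°C without replacing the medium, because ATP accumulates slowly. This timing is provisional, so check it on your cells.
4. Measure by luciferase, subtracting the knockout's rise above baseline from the wild type's to isolate CALHM6's share.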